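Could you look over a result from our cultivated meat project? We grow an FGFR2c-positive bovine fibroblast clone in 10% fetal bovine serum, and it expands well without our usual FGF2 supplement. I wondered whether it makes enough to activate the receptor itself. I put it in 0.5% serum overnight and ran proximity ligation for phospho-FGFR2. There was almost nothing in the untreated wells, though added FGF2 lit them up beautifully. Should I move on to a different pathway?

Stay with FGF2 for one more experiment. Your clone grows in 10% serum, but you tested it in 0.5%. If it needs serum to make FGF2, you removed its supply overnight. The bright control only tells you that the receptor and assay still work.

Here is what I would do.

1. Give the clone about 48 hours in its normal, unsupplemented medium to reach 60–70% confluence. Wash, then refeed your main wells with 10% serum and your comparison wells with 0.5% for 16 hours. This is the change that matters most.
2. At each serum level, finish with four 30-minute treatments: vehicle, 10 ng/mL FGF2 with vehicle, 300 nM infigratinib, and FGF2 with infigratinib. Put 5 µg/mL heparan sulfate in all of them.
3. Fix with 4% paraformaldehyde for 30 minutes. Run your FGFR2 and phospho-FGFR pair, validated for cattle, plus each antibody alone. Score dots per nucleus.
4. Stain spare wells at both serum levels for FGF2, without adding any.

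Look for cellular FGF2 and a high, inhibitor-sensitive baseline in full serum. Extra FGF2 may barely raise an already saturated signal. If starvation reduces both readings and added ligand brings the dots back, you probably interrupted a loop.

Serum could be contributing activators, so next see whether the signal outlasts a wash and 30 minutes in low serum. Compare overnight neutralizing anti-FGF2 with matched IgG in full serum, choosing a host species your probes cannot detect. Begin at 25 µg/mL and titrate, as that dose is borrowed from organoid work. Then knock down FGF2 to show who makes it.

I cannot promise this applies to bovine fibroblasts. The evidence is slim, comes from endometrial cancer, and differs in other cells, so check the paired stains. If FGF2 expression survives starvation, your negative stands and you can move on.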